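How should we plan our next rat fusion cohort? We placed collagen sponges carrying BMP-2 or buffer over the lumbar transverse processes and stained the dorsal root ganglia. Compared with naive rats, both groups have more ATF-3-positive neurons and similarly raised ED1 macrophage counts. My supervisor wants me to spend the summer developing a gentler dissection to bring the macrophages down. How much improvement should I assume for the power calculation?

First run rats that get the identical dissection with nothing implanted, alongside a buffer-sponge group. You need them to learn how much of the response the dissection causes.

Both your operated groups received collagen, which macrophages clear, and a buffer-soaked sponge can draw them into ganglia and nerves it probably never touches. ATF-3 cannot settle the matter, since surgery alone can induce it just as strongly with fewer macrophages.

Stain for ATF-3 around day 1, and count ED1-positive cells per area in ganglion and spinal nerve around day 7. Surgery alone minus naive estimates the surgical effect, while buffer sponge minus surgery alone estimates the implant effect. Base your power calculation on a plausible fraction of the first difference. Using the whole rise over naive could leave you underpowered and refining the wrong thing.

Before trying to remove these cells, check whether they coincide with pain behavior and inflammatory gene expression, as they may serve resorption or repair. Evidence for the sponge effect is limited, so let your pilot set its size.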